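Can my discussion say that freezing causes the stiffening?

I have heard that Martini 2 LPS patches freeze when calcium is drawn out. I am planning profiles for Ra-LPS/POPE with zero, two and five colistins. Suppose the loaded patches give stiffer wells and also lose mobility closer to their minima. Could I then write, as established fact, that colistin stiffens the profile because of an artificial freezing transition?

No, both "because" and "artificial" go too far. You can state plainly that calcium depletion freezes this Martini 2 membrane, that colistin brings freezing on at milder depletion, and that colistin stiffens the profile.

Freezing is the likely explanation for the stiffening, but the model's calcium, electrostatics or peptide parameters could also stiffen it directly. The freezing itself might come from the ion parameters or might reflect real LPS ordering.

CHARMM36 gives no freezing and slight softening with one colistin. That doesn't prove causation, since resolution and parameters change together. The shorter length of atomistic runs is unlikely to account for it, as freezing appears early.

Show phosphate fluctuations for every window against the unbiased, peptide-free baseline, with headgroup water maps for fitted and low-mobility windows. Leave claims about easier or harder displacement until another force field confirms the direction. For the outcome you describe, write: "The stiffening probably reflects freezing at milder depletion, and we regard comparisons involving frozen windows as confounded."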